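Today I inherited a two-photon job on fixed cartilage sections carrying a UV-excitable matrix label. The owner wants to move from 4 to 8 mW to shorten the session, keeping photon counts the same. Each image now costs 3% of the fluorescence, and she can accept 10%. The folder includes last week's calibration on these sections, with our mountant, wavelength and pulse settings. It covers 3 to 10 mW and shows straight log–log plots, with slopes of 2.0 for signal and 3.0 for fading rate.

My first instinct is to square the power ratio for signal and cube it for bleaching. Is there any reason to distrust that here?

It goes wrong when the cube is simply borrowed from another fluorophore. Fixed DAPI in antifade near 590 nm, for instance, seems to bleach with an exponent no higher than 2, so cubing would exaggerate the penalty for working faster. But the slopes in this folder belong to this very label, preparation and optical setup. Both powers fall inside the calibrated range, and the signal plot stays straight, so saturation does not enter into it. The usual arithmetic stands.

Doubling the power gives four times the signal per frame and eight times the fading rate. I need a quarter of the frames, so each finished image takes 8/4, or twice, the bleaching dose. Her 3% loss becomes about 6%, comfortably within her limit.

I will set 8 mW, cut the frame count to a quarter, and tell her to expect about a quarter of the scanning time.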